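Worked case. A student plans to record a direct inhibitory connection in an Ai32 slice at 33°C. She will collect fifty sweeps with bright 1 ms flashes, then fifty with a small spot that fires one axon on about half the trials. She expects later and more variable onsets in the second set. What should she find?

A longer delay is being paired with a wider spread, which does not always follow. A delay that repeats exactly moves only the mean. Thus reporter-expressed ChR2 can give later currents than viral ChR2 with similarly low jitter, probably because strong light still fires many axons reliably.

That requires a dependable trigger, and an axon firing on half the trials is at threshold. Membrane noise then affects when it fires, and there are no other axons to smooth the result.

Her expectation is sound. She should predict longer latency and greater jitter, time the onset in each successful sweep, and compare the means and standard deviations as usual.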